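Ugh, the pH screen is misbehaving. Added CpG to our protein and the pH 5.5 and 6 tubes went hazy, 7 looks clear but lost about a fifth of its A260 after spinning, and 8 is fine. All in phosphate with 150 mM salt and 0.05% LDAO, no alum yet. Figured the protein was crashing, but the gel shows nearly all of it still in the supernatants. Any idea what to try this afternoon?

My best bet is that LDAO is precipitating your CpG. LDAO becomes cationic when protonated, and although its pKa is around 5, a polyanion like CpG encourages protonation at higher pH. That would explain the haze in acid, the A260 loss at pH 7 and the protein staying soluble. It doesn't happen in every formulation, so confirm it in yours. Less likely, CpG is complexing with the protein as it becomes more positive, but then I'd expect more protein missing on the gel.

This afternoon, set up protein-free tubes at pH 5.5, 6, 7 and 8 with the same CpG concentration, with and without 0.05% LDAO. Include LDAO-only blanks and, if you have it, a CpG series in 0.03% DDM. Incubate as before, spin at about 16,000 g for 10 minutes, and compare supernatant A260 with the input, checking 320 nm for scatter. If CpG drops out only with LDAO, you have your answer. If you kept the original pellets, resuspend one at pH 8, where it should clear and give back the missing A260.

The quickest fix is to work at pH 8, adjusting both solutions before mixing. I wouldn't trust pH 7 just because it looks clear. If you need a lower pH, exchange the protein into 0.02 to 0.05% DDM before adding CpG, ideally by washing thoroughly on affinity resin or by size exclusion. Don't simply reduce the LDAO unless your protein stays soluble, since 0.05% is not far above its CMC. Either way, recheck CpG recovery in the complete mix and after storage, because even residual LDAO may cause some loss.

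If the protein-free tubes show no loss, the protein is involved, so run the pellet on a gel and try 300 mM salt to weaken the interaction. If neither change rescues the lower pH, keep the two stocks separate and combine them at pH 8 just before use.

If aluminum hydroxide comes next, move into 10 to 20 mM Tris or keep phosphate to about 2 mM, because phosphate competes with CpG for binding. Adsorb the CpG before adding the protein, since bound CpG seems protected from LDAO. Keep no-alum controls with and without LDAO too, and calculate binding only where they agree, or precipitated CpG can look like successful adsorption.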